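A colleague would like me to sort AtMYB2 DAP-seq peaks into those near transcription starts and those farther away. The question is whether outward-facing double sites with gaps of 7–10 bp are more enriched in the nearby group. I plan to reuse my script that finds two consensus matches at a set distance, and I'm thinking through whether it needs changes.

Both halves of these widely spaced AtMYB2 sites closely resemble the monomer motif, so two consensus strings describe them well. I would need a learned dimer matrix for outward-facing copies 0–1 bp apart, where one half favors different bases and escapes a string search. My colleague's question covers only 7–10 bp, so that problem doesn't touch it. I'll run the script unchanged, divide each group's count by the count in its own shuffled sequences, and compare the two ratios.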